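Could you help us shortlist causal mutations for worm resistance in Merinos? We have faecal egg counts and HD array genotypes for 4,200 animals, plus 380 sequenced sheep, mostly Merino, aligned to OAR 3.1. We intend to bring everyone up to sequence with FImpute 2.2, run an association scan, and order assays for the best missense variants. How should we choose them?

The usual route is to impute every filtered variant and rank the hits, but it ignores blocks crowded with sequence variants and short of array markers. These can abort a chromosome or quietly corrupt your ranking.

1. Count both kinds of site in 1-Mb windows. Flag windows well below the chromosome's median for markers, especially if they are high in variants.
2. Delete chromosome 10 at 70–74 Mb from the reference, targets and map, then renumber the markers. Evidence for this crash is limited, so check your own counts there.
3. Retain but flag other suspect windows, including the major histocompatibility complex on chromosome 20 at about 25–28 Mb, a tempting candidate for your trait. If another chromosome aborts, cut its most extreme block and rerun.
4. Withhold each fifth of the sequenced Merinos in turn, mask them to array density, and correlate imputed with true genotypes per window.
5. Distrust peaks in windows below about 0.7, and list deleted intervals as untested.

Genotype promising candidates from weak windows directly and retest them before shortlisting.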